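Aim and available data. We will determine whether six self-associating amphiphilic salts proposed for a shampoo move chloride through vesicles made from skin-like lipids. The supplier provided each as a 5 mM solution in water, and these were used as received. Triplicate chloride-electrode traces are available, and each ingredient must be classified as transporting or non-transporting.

The obvious analysis would label every baseline trace non-transporting. However, dosing such salts from plain water can hide activity that appears from DMSO. We will therefore classify from 5 mM neat DMSO stocks, rerunning all negatives and subtracting equal-volume blanks.

This choice may not generalise: evidence between labs is mixed, and 95:5 water/ethanol can equal DMSO in pH-gradient assays, a contrast that remains unexplained. We will compare all three solvents using identical doses and vesicles, and also test the aqueous product formulation. Each classification will specify stock solvent and concentration.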